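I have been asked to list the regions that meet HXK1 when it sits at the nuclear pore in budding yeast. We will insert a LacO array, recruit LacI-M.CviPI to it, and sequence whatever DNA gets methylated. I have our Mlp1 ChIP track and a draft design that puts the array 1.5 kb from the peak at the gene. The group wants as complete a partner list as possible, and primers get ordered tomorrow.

The enzyme marks only DNA that the array comes near, and chromatin held at a pore probably travels very little. At 1.5 kb, I could get several-fold to over tenfold fewer distant contacts than at 6–9 kb, where a longer tether lets marks accumulate over more space. Local methylation would look fine either way, so it would not warn me.

I will therefore redraw the insertion 7–9 kb from the peak, checking both directions so that I do not land beside another Mlp1 site. Going much farther would bring in more partners away from pores. This window is a working choice, so building a second insertion would be a useful check.

I will use 256 repeats and induce weakly for about two hours, titrating against an enzyme-only strain. After immunoprecipitating methylated DNA, I will count reads per nucleosome-depleted region and keep gains over that control with log2 fold change above 0.7 and adjusted P below 0.05. Those beyond 30 kb or on other chromosomes make my list, with the array-to-peak distance written at the top.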